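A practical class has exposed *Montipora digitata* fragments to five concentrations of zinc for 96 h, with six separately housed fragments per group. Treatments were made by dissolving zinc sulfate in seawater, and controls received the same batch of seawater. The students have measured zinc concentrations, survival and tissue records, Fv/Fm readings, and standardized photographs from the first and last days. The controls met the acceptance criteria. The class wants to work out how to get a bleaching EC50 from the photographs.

Compare the treatments with the seawater control and fit the usual concentration-response curve. The reason follows from what makes a fragment brighten.

As pigment is lost, more white skeleton shows through. Each fragment's response is therefore B = final greyscale brightness − initial greyscale brightness.

Handling and housing produce a background gain, b, in every group. Zinc at measured concentration C adds z(C), so the expected response is b + z(C). The control estimates b, leaving z(C) as the difference.

A carrier solvent would complicate this reasoning. Dimethylformamide can make this coral eject its digestive filaments below the customary 100 µL/L while colour, tissue, survival and Fv/Fm look normal, so a solvent control can conceal stress. Here the salt went straight into seawater. No fragment met a carrier, so there is no reason to change the dosing or add a solvent control.

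If the zinc effect rises to a plateau A with steepness h, fit

B = b + A × C^h/(EC50^h + C^h).

At C = EC50, the added brightness is A/2. Report that concentration with its confidence interval.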